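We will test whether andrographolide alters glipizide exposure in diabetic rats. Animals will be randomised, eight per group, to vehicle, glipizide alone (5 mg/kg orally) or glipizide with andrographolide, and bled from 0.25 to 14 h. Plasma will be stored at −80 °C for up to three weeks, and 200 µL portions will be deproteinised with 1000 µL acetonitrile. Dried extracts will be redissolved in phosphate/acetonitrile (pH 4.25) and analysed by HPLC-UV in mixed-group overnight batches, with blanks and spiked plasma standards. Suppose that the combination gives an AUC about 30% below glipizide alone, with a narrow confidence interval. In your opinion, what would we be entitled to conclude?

Between the rat and the peak area, glipizide could be lost in storage, in the protein pellet or on redissolving. It is a fairly stable sulfonylurea, so three weeks at −80 °C is of little concern. Although it is heavily albumin-bound, five volumes of acetonitrile denature the protein and release it. It dissolves poorly in acidic water, but these amounts are tiny and your solvent contains acetonitrile. Spiked plasma standards correct for shared losses, and mixed batches spread any overnight drift across the groups. To create your result, recovery would have to be 30% worse specifically in combination samples, which traces of andrographolide are very unlikely to cause.

At the detector, andrographolide or a metabolite could overlap with glipizide, and vehicle plasma would not reveal that. However, extra absorbance would ordinarily raise the apparent concentration, working against the decrease you see. It could produce a fall by inflating an internal standard peak, if you use one, but that would take an increase of roughly 40%, readily visible in the raw areas.

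The remaining issue is which drug the measurement covers. You recover bound and free glipizide together, and only up to 14 hours. Displacement from albumin could lower total AUC while leaving unbound exposure unchanged, although that would require occupying a substantial share of albumin, which is unlikely for poorly bioavailable andrographolide. Delayed absorption could push exposure beyond the last sample, but the combination curve would then finish relatively high and flat.

With both curves declining well by 14 hours, you would be entitled to conclude that andrographolide reduces total plasma glipizide exposure by about 30% in these diabetic rats under this regimen. Oral data alone cannot distinguish lower bioavailability from faster clearance, so enzyme induction would remain a hypothesis for intravenous dosing and metabolite measurements to test. Weaker glucose lowering or an interaction in patients would need separate evidence.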